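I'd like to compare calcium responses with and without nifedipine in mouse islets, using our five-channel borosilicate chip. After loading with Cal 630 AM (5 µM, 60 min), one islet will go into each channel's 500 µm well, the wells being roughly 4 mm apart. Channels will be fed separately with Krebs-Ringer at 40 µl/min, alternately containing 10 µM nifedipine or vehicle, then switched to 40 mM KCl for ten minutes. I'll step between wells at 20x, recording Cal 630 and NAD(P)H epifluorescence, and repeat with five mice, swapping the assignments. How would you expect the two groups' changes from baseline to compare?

I'd expect a much larger calcium rise with vehicle. KCl at 40 mM depolarises the cells directly and opens voltage-gated calcium channels. L-type channels carry much of the resulting influx in mouse beta cells, so 10 µM nifedipine should remove most of the sustained response, leaving some entry through other channel types.

What gives me pause is that treated and control islets alternate in one piece of glass. Could light from a responding islet appear as a response in its blocked neighbour, or swamp a small NAD(P)H change? At 20x, though, the illuminated field is roughly a millimetre across, and the next islet is 4 mm away. It receives almost no excitation while you record this one. Stray light would have to reach it, excite it, and then the emission would have to scatter back into your region of interest. That should be negligible beside the signal from the islet in focus, even for autofluorescence. The separate feeds also keep the drug where it belongs.

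So the straightforward expectation holds. Vehicle islets should show a rapid Cal 630 peak followed by an elevated plateau, while nifedipine islets show a much smaller rise, consistently across mice and swapped channels. NAD(P)H should change far less in both groups, because KCl supplies no fuel, and any modest calcium-driven change should be blunted by nifedipine.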